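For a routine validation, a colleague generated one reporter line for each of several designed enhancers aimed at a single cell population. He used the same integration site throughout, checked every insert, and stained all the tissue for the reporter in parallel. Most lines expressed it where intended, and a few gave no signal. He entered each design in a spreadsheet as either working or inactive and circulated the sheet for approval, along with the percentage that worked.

A reporter can reveal activity in a cell type only if the animal has those cells. A line that has lost them, or in which they have taken on a different identity, may look exactly like a line with a silent enhancer. None of his controls separates these cases, because none examines the target population in the negative lines. The sheet may thus overstate inactivity while concealing a harmful phenotype, and it needs the following work before approval.

1. Most importantly, he should restain each negative line for both the reporter and an endogenous marker of the population, using distinguishable fluorophores. About ten age-matched specimens per line, with an expressing line for comparison, is a reasonable start. He can skip this only if an independent label already establishes the cells' presence and identity.

2. He should locate the population by anatomical landmarks, as markers often label other cells too, and image its whole depth. Both channels need scoring in every specimen, with the controls defining normal population size and marker strength.

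3. The sheet needs three outcomes. Reporter within marked target cells is active. An intact marker pattern with no reporter is inactive at the stage examined. Absence of both is inconclusive.

4. Where both are absent, he should look for marker in other cells that normally express it. Finding it argues against a failed stain, and finding none means staining again. A second marker, nuclear labeling, tissue morphology and a separately derived line can then help explain the loss, which does not itself demonstrate cell death or an effect of the enhancer.

5. His percentage should be active lines divided by all lines tested, including inconclusive ones. Each entry should give specimen counts and say whether the cells were confirmed, undetectable or never assessed.

There is little evidence on how often lines lose their target cells, so only the co-stain will tell him whether his are affected.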